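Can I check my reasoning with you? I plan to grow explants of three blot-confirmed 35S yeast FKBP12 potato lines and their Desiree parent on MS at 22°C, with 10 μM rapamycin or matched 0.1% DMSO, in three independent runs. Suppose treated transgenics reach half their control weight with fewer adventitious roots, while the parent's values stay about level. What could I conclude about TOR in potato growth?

My first thought is that 10 μM is a lot of rapamycin, so could it simply be poisoning the explants? General toxicity strong enough to halve weight should also affect Desiree, which gets the same dose and stays level. DMSO is matched, so the solvent doesn't explain it either. The pattern instead fits the known mechanism: rapamycin inhibits TOR as a complex with FKBP12, many plants' own FKBP12 supports that complex poorly, and the yeast protein supplies an effective partner.

Next I wonder whether transformation made the plants fragile, through an insertion effect or tissue culture variation. That could happen in one line, but assuming these are independent events, all three would have to acquire the same drug sensitivity by accident, which is unlikely. Comparing each line with its own DMSO control also accounts for baseline growth differences caused by FKBP12 expression.

I would conclude that yeast FKBP12 makes potato sensitive to rapamycin, and that this is good evidence that TOR activity is needed for normal explant growth and adventitious root formation under these conditions. The parent's lack of response reflects poor drug sensitivity and doesn't mean its growth is independent of TOR. Since rapamycin inhibits TOR only partly, I wouldn't read the halved weight as the fraction of growth that TOR controls. Reduced S6K phosphorylation would add direct biochemical confirmation, but the design already supports your interpretation.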